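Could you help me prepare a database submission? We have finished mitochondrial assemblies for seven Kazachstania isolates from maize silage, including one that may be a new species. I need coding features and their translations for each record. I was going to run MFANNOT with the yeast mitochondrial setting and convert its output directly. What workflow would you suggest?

I would change that setting first. With table 3, MFANNOT allows genes to open at AUA, which is plentiful upstream of yeast mitochondrial genes but has not been established as an initiator. You would deposit intact-looking proteins with spurious residues at the front.

1. Take all feature positions from a run with `-g 4`, the mold mitochondrial code. It still reads UGA as tryptophan.
2. Establish each species' real code from conserved alignment columns or Codetta. Expect threonine at CUN, which means table 3. Check AUA too, because many such yeasts apparently retain isoleucine there and may need a custom table.
3. Concatenate the exons and translate them with that code. Replace both the automatic proteins and the table 4 label in your records.
4. Check that core genes open with AUG and line up with curated relatives. Accept another start if there is direct evidence for it.
5. Review introns and broken frames by hand. Some Kazachstania have genuine +1 frameshifts, which neither table will annotate for you.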